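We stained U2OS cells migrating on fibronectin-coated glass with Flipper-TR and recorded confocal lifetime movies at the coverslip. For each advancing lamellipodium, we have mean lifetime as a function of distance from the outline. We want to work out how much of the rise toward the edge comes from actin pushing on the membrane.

Start from what each pixel collects. Interior pixels contain adhered membrane, which reads about 0.25 ns below free membrane. Outline pixels also capture a fraction f of their photons from free membrane curving upward. Approximately, at distance d,

τ(d) = τ_adhered + 0.25 ns × f(d) + A(d),

where A is actin's contribution. Because f vanishes within 1–2 µm, even motionless edges have a rim, which inflates edge-minus-interior values. Arresting actin removes only A, so shape-matched cells give

A(d) = τ_untreated(d) − τ_arrested(d).

Protrusive tension appears as a roughly linear decline beyond the rim, over about 10 µm.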